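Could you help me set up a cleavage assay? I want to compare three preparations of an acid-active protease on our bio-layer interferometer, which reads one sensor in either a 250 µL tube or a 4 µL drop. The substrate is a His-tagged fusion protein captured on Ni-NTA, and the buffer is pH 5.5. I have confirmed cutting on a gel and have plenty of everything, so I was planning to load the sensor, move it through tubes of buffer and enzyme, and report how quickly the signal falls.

The detail that matters is a His tag holding onto nickel at pH 5.5. Acid weakens that grip, so in a tube intact substrate leaches off at a few percent per minute and is counted as cleavage. In the 4 µL drop, net loss essentially stops, probably because released protein rebinds. Cleaved fragments have no tag and still leave.

Take a 30-second tube baseline, load to saturation in a drop, and wash for 60 seconds in a tube without waiting for the decline to end. Then wash for 30 seconds in a fresh drop, where you should expect a level trace once the transfer shift settles. Replace that drop with 4 µL of protease in the same buffer. Fit the linear stretch from about 2 to 10 seconds and report −Δsignal/Δtime, less any drop blank rate. Never subtract tube drift from a drop measurement.

Compare your preparations at equal loading. Evidence for drop stability is limited, so confirm that buffer and inactive enzyme stay nearly flat, and keep drops under about five minutes.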